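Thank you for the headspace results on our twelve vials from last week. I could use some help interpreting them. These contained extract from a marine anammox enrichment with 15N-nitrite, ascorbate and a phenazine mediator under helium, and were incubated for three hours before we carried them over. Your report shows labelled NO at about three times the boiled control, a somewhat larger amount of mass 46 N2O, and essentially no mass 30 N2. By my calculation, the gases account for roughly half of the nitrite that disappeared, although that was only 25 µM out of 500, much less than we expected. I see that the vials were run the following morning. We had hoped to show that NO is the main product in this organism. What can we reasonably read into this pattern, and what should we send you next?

The results support heat-sensitive NO formation from nitrite, but do not yet show that NO is the main product. Mass 46 N2O carries two labelled atoms, so it holds over twice as much of your label as the NO does.

Most likely, NO formed first and was reduced to N2O by the extract or reduced phenazine. Unless the vials were quenched, they kept reacting overnight. Absent mass 30 N2 is unsurprising, since anammox with unlabelled ammonium gives mass 29. I wouldn't interpret the missing half, because a 5% nitrite drop is close to typical assay error. The low turnover could reflect weak extract, oxygen or NO inhibition. A large headspace, such as 0.3 mL of reaction in a 20 mL vial, keeps dissolved NO low. Incubate without shaking, which can lower activity in Kuenenia extracts. Your organism may differ, so if you shook these vials, compare static and shaken ones.

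Please arrange a same-day run with us and send these in triplicate:

1. Prepare a time course at 0, 20, 60 and 180 minutes, with starts staggered so each is measured as it ends. Use 100 µM labelled nitrite to make consumption measurable, and assay nitrite in those same vials.
2. Include boiled and no-extract controls, plus a set with triple the extract to check that turnover scales.
3. Add known NO to live and boiled mixtures without nitrite, to measure recovery and distinguish enzymatic from chemical N2O formation.

If waiting is unavoidable, transfer headspace into helium-flushed vials. Avoid acid quenching, which makes NO from nitrite. NO dominating early, with N2O rising later, would support your proposal.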